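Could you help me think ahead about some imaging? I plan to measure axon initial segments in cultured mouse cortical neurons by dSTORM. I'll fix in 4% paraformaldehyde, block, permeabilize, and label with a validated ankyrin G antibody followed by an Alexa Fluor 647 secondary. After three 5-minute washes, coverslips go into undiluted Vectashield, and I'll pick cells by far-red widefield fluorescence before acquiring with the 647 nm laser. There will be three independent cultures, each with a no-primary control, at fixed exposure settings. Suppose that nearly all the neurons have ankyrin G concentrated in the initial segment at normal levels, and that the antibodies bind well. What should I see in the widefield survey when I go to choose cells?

dSTORM relies on the medium to switch dye molecules between bright and dark states, so the medium also affects how bright a sample looks before acquisition. Vectashield can support Alexa Fluor 647 blinking, but it also strongly quenches this dye, particularly when undiluted. The loss occurs on mounting, before you apply intense laser illumination.

Would that matter for a target as concentrated as ankyrin G? A modest loss would not, but you should expect roughly a severalfold drop, and you are choosing cells by that same signal. Autofluorescence and camera noise won't fall in proportion, so contrast will suffer.

I would therefore expect faint initial segments, with the weaker ones hard to distinguish from background, even though the protein is present and well labelled. The strongest should still appear as thin stretches, roughly 20 to 40 µm long, near the soma. How many you can find will depend on your optics and exposure, but the survey could easily suggest that only some neurons are stained. Picking those would bias your measurements towards the thickest or most densely labelled segments.

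Your controls won't reveal the cause. All three cultures share the medium, and the no-primary coverslips only establish background. Fixed exposures will reproduce the same dimness each time.

Before the main experiment, image a stained coverslip in PBS, exchange into Vectashield, and image the same fields at identical settings. An immediate drop would identify the medium as the cause. For acquisition, I would use a standard thiol buffer with an oxygen scavenger, such as MEA with glucose oxidase and catalase. If you prefer Vectashield, try about 25% in Tris-buffered glycerol, and choose cells beforehand in PBS, saving their stage positions. A faint survey in undiluted Vectashield would be no reason to suspect low ankyrin G or change antibodies.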